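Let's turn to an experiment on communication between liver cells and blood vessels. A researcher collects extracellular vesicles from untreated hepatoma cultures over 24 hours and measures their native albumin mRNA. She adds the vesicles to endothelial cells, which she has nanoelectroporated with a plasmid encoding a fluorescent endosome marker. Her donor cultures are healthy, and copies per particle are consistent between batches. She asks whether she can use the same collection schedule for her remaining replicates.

Vesicles carry what a cell was loading when it made them, and that can change much faster than the cell's own mRNA level. You see this when producer cells get a single round of plasmid nanoelectroporation. The message in their vesicles can top out at roughly eight hours, ahead of particle release, and drop away while the cells are still expressing and secreting. With such producers, you would measure copies and particles in short intervals from the pulse onward before choosing a harvest time.

Now, which cells received the pulse in our example? It was the endothelial cells, and they are the recipients. The hepatoma cells that make her vesicles are untreated, and albumin is a transcript they express all the time. Nothing done to the recipient dish can start a burst of loading in the donor flask.

So her answer is yes. She should collect for 24 hours, keep donor density and medium consistent, and carry on with her routine checks of viability, particle number and transcript copies.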